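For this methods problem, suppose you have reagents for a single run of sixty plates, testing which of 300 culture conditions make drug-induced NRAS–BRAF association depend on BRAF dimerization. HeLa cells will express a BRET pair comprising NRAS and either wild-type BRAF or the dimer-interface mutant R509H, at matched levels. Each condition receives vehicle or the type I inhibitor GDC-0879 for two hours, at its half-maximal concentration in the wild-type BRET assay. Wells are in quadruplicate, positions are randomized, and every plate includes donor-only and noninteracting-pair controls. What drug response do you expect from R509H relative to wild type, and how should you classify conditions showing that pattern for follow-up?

GDC-0879 stabilizes an active-like BRAF kinase conformation, with the αC helix inward, which favours dimerization, loosens autoinhibition and increases RAS association. R509H weakens the dimer interface, so a smaller BRET increase is expected at the chosen dose. It need not vanish, since the drug can partly restore dimerization of a weakened interface. Matched expression, randomization and the plate controls deal reasonably with abundance, position and nonspecific signal.

Reading that reduction as a requirement for dimers in NRAS association assumes that both proteins are equally occupied by drug. However, dimerization and type I inhibitor binding favour the same conformation, so weakening one can weaken the other. The dose was calibrated on wild type and sits on the steep part of its curve. For illustration, a fivefold loss of potency would lower a simple saturable response from 50% to 17% of maximum, even if drug-bound R509H associated with NRAS perfectly well. The actual shift is unknown, and culture conditions that alter free drug or its uptake could widen or narrow the gap. Replication would only reproduce this ambiguity.

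The design uses 4,800 wells. Assuming 96-well plates, 960 remain for controls, too few to add another dose in quadruplicate throughout, and there is no second run. The better use of the plates is to replace the half-maximal dose with one expected to saturate both proteins, and use spare wells for paired titrations to check that plateau in the reference medium.

Conditions where wild type responds and R509H remains low should then be classified as candidates for dimer-dependent association, provisionally because saturation may vary between conditions. At the original dose, the same pattern would justify only the label R509H-sensitive, with a substantial risk of mistaking weaker drug binding for a need to dimerize in order to associate with NRAS.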